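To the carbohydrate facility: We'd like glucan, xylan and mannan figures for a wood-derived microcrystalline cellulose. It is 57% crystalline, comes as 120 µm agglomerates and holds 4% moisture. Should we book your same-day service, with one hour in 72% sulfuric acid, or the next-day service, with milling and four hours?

Reply: Your reagent must work its way into compact grains, and whatever a reagent fails to reach goes uncounted. Similarly, bacterial DNA can survive cleanup of sputum RNA, probably because unbroken bacteria shelter it. Here dense cellulose probably slows the acid, so glucan would read low and hemicellulose's share high.

Book the next-day service. Some coarse, agglomerated grades remain partly undissolved after an hour that suffices for others of similar crystallinity. We will ball-mill and dry your powder, then swell 5 mg portions in 50 µL of acid for four hours at room temperature before diluting and autoclaving. On limited evidence, this recovers considerably more glucose without noticeable xylose or mannose loss. We will report against dry mass, since 6–7% may remain unexplained.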